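Someone counting root bacteria would assume that a strain given a stable marker plasmid keeps it. Yet some wild Rhizobium isolates shed it without antibiotic, so selective plates undercount them. I take from this that a culture's history doesn't certify its present genotype.

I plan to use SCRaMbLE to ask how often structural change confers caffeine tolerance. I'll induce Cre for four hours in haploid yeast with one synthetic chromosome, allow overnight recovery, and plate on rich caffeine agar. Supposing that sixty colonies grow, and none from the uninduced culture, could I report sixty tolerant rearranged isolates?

I too would be inferring genotype after growth that never required it. Induction is my plasmid delivery, and cells escaping recombination are my plasmid-free bacteria. Mine never acquired the change, but are probably favoured, since recombination kills or slows many others. Sixty could be a large overcount.

The blank control would show only that growth depended on induction. On ethanol, most such colonies can be unrearranged, their tolerance unexplained, so caffeine needs checking. I'll install a URA3/LEU2 cassette between opposed wild-type loxP sites, which Cre flips to Leu+, and select on caffeine without leucine. Then I'll test random colonies by PCR across loxPsym sites and sequence some negatives. I can report the rearranged fraction as p + (1 − p)q, where p is the PCR-positive fraction and q the rearranged fraction of sequenced negatives.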